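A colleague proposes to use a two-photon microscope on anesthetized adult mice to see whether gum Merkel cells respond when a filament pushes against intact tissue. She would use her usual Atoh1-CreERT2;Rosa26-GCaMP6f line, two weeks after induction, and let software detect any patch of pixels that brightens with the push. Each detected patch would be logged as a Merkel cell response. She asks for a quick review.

The software would find activity without establishing whose it is. Most gingival label in this line is outside Merkel cells, and in peeled epithelium such patches often respond to compression. Whether they do so in living mice remains open, but better optics cannot make the label specific.

Her best starting point is VGLUT3-Cre;Rosa26-GCaMP6f. She should trace individual cell bodies within clusters, leaving out nerve fibers and scattered cells, and stain the gums for GFP and keratin 8. I recommend proceeding once about 90% of the clustered cells prove keratin 8-positive.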